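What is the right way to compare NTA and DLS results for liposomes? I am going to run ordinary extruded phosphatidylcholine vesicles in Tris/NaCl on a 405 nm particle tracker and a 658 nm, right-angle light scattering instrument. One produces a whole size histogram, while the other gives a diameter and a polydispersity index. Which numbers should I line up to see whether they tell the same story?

Use the tracker's number-weighted distribution. Reweighting it by thin-shell scattering intensity sounds fairer, but with these liposomes it does little for the means and makes the sample look more uniform than DLS says. Skipping it cuts the average width mismatch roughly in half.

Throw out short tracks, then run iterative maximum likelihood from a flat distribution until chi-squared (observed versus predicted mean squared displacement histograms) shifts by under 1%. Line up that distribution's mean with your DLS diameter, and its (standard deviation/mean)² with your polydispersity index.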